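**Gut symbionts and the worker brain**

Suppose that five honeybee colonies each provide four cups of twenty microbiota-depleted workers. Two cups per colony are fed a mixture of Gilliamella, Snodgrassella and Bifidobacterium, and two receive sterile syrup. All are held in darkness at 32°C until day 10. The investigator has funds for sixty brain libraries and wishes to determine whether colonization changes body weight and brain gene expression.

These workers cannot be treated as interchangeable. By day 8, cups can contain both nurse-like and forager-like individuals, a contrast that may involve about ten times as many brain genes as colonization. Whichever treatment happens to contribute more forager-like bees will appear lighter and transcriptionally altered.

Establish state before allocating libraries. Randomly take ten workers per cup, together with reference nurses and pollen foragers from each colony. Weigh bodies and guts, and rate hypopharyngeal glands blind on a five-point scale. Immerse each gutted, unwashed abdomen in hexane for ten minutes, concentrate to about 100 µL, and perform GC–MS. Divide hydrocarbon peaks by their summed area, then apply Ward clustering with Euclidean distances. Bees grouping with the foragers should average lower weights and gland ratings.

Unless a binomial mixed model indicates that colonization changes state, choose thirty brains per treatment with matching state proportions. If it does, choose randomly and present adjusted and unadjusted analyses. Fit expression ~ treatment + state + batch + (1 | colony/cup). The improvement has not been directly demonstrated, so examine how omitting state changes the gene list.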